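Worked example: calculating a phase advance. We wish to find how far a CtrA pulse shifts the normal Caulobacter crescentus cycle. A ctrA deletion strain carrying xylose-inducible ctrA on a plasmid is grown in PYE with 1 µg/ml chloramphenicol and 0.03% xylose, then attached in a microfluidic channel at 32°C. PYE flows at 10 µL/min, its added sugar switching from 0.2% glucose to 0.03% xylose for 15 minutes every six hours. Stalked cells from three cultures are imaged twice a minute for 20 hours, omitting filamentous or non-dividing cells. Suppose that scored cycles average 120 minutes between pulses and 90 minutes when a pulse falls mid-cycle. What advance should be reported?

No phase advance for the normal cycle can be reported from these data. The subtraction gives 30 minutes, or a quarter of the 120-minute cycle, but that reference cycle belongs to cells running short of CtrA.

The only ctrA copy depends on xylose, and the cells spend 345 of every 360 minutes in glucose without it. CtrA is essential and is degraded every cycle, so a brief pulse cannot supply the next six hours. Between pulses, cells will divide late or stop dividing and form filaments. Omitting those that fail leaves a selected minority, probably those with more plasmid copies or leakier expression. A pulse restores the protein they lack, so the 90-minute cycles mainly reflect relief from depletion.

To measure a phase advance, supply enough xylose continuously to support regular division and normal cell shape, then pulse above that level. Compare the resulting division times with those of unpulsed cells in the same basal medium.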